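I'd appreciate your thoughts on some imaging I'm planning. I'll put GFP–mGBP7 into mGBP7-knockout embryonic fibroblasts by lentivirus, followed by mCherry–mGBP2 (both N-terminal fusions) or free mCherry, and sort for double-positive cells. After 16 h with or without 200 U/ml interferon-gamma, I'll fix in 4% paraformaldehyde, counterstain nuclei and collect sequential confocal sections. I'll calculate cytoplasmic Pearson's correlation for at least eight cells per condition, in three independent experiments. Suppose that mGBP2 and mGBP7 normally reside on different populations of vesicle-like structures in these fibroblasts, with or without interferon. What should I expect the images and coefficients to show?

I start from what Pearson's correlation needs: resolvable structures, independent channels and little shared background. Flat fibroblasts, bright puncta and sequential confocal sections suit it well. My main hesitation is that both proteins also have cytosolic pools, which rise and fall together with cell thickness and organelle exclusion. That could lift the coefficient above zero, but it would have to dominate the punctate signal to mimic colocalisation. With nuclei and extracellular space masked out, I doubt it will, and free mCherry provides a useful baseline.

Could the tags themselves separate the proteins? They would have to override normal membrane targeting. N-terminal fusions leave the C-terminal targeting regions free, including mGBP2's prenylation motif, so I think that is unlikely. I also wonder whether overexpression could force mixed oligomers, but GBPs are naturally abundant after interferon, and mGBP7 is being restored to a knockout, so gross mixing seems unlikely too.

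I would therefore expect distinct green and red puncta over some diffuse signal, with occasional chance overlap in crowded regions. Coefficients should be low, roughly 0–0.3 and near the free mCherry control, rather than strongly negative. Interferon may change the number or brightness of puncta, but they should remain separate in both conditions.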